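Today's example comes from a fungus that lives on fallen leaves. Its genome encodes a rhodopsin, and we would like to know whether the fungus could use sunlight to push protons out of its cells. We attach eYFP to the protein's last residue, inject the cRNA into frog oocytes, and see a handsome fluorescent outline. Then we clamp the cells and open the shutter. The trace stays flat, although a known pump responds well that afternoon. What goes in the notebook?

Write "undetermined." A tag attached directly to the C terminus can silence a working rhodopsin, and even a small epitope can do it. That glowing outline only tells you where the protein is. Removing the tag may not settle things either, because the native protein may barely reach the surface.

So you need two more constructs, and this is the part to remember. One is untagged, with its native C terminus. For the other, trim any predicted N-terminal targeting peptide. Then join, in order, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, your candidate, the Kir2.1 Golgi trafficking signal, eYFP, and the Kir2.1 endoplasmic reticulum export signal. Notice that the trafficking signal sits between rhodopsin and tag.

Compare these with your original in the same oocyte batches. Inject about 30 ng of cRNA, incubate for two to three days at 16°C with 1 µM all-trans-retinal, and record light responses from −120 to +30 mV beside your known pump.

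If removing the tag alone brings current, the tag is implicated. If the leader raises both surface fluorescence and current, delivery was probably limiting. If everything stays silent, take untagged protein to an independent assay. Use untagged protein for growth experiments too, unless the fusion has proven active.

Suppose you get current. Replace sodium with N-methyl-D-glucamine and chloride with aspartate, and a proton current should persist. Across roughly pH 5.6–8.8, it should remain outward, weakening with external acid and negative voltage. Reversal suggests a channel, so resequence, since one substitution at the conserved helix III arginine can cause that.

The evidence for this design comes from essentially one protein, and we don't know whether the insert provides spacing, trafficking or both. Many rhodopsins tolerate direct fusions. Your comparison is how you find out about this one.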